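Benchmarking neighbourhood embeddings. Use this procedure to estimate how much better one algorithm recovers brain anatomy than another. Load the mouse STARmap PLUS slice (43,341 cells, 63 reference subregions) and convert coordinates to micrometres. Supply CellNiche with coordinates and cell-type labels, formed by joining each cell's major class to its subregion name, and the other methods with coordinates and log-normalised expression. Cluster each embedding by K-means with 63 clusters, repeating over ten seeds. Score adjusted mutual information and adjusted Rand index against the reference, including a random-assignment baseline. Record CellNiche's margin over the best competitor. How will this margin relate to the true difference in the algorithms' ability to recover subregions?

Let's write down what each method receives. The competitors get expression, while CellNiche gets labels such as "astrocyte plus subregion 17". We then score both on recovering the subregion. Curated labels can have an edge over noisy expression anyway, but these labels contain the answer itself.

How big is that leak? We have roughly 690 cells per subregion, and identifying one of 63 subregions takes at most about six bits. The joined label supplies all of them. Even encoded as arbitrary categories, the labels of different subregions never overlap. A compact subregion is roughly 26 cells across, so about 85% of its cells lie inside the border row and have immediate neighbours carrying only its private labels. Meanwhile, the competitors must separate adjacent subregions whose expression may be nearly identical.

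K-means may still split large regions and merge small ones, so CellNiche needn't score perfectly. But all ten seeds share the leak, and the random baseline stays near zero regardless.

We should therefore expect the margin to overstate CellNiche's true advantage, probably substantially, and it could be positive even if CellNiche is no better. To estimate the real difference, we rerun with the same expression input for every method, or with cell types derived without the subregion annotation.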